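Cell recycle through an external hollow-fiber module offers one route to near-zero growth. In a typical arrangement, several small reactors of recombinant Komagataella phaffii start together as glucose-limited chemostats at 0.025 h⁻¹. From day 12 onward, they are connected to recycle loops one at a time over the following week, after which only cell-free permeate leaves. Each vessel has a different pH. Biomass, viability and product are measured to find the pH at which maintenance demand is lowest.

A reactor with complete external recycle is a retentostat, and its behavior can depend on how long the preceding chemostat lasted. Connecting the loops in sequence confounds that duration with pH. Although every vessel has passed five volume changes, this criterion concerns replacement of medium and does not ensure equal adaptation to severe glucose restriction. For this yeast, an additional week can bring close to a doubling of maintenance, with reduced viability and biomass yield. The last pH in the queue could thus appear worst merely because its culture waited.

The remedy is to stagger inoculation. Fix each connection date, then count backward by the batch phase plus about seven volume changes, here 7/0.025 = 280 hours. Verify steady state before closing the loop. If a module will be late, delay the start of its culture.

Completed runs of unequal duration should be fitted and reported individually, without attributing their differences to pH alone. The supporting evidence is too limited to supply a correction factor. Tolerable delays must be established with replicates at one pH and at least two durations.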